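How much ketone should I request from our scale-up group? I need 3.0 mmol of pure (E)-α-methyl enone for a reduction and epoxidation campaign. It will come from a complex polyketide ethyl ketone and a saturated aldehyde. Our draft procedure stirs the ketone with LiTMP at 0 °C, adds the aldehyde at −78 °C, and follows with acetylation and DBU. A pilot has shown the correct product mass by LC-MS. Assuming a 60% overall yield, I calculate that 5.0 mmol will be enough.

Your calculation counts all the enone as E, which its mass cannot establish. The elimination need not converge on E: enolizing such ketones above −30 °C can give about 25% Z, and recooling or adding DBU will not reliably correct it.

Calculate the ketone required as target ÷ (overall yield × E fraction × separation recovery). Your draft needs 3.0 ÷ (0.60 × 0.75), or about 6.7 mmol, even before separation losses.

It is better to change the enolization. Add 2 equivalents of LiTMP to the ketone in THF at −78 °C, stir for 30 minutes, and allow just 20 minutes at an internal −50 °C. Recool to −78 °C for the aldehyde, then continue as drafted. E should now dominate strongly, bringing your requirement close to 5.0 mmol plus your normal reserve.

These are planning figures from a narrow range of substrates. Before ordering, take a cold pilot through elimination and integrate the crude β-vinyl signals, with E normally downfield near δ 6.6. Put that fraction and your isolated yield into the formula.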